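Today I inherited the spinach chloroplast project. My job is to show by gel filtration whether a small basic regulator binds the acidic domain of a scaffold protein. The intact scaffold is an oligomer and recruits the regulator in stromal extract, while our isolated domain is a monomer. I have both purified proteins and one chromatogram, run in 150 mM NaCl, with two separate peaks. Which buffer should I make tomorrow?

I am tempted by 50 mM NaCl, but that could still screen the attraction while the column separates the partners. Even 10 mM can be too much. I will dialyze, mix and run in 20 mM HEPES, 5 mM NaCl, pH 7.2, checking for precipitation. Losing free regulator to the resin is acceptable, so I will judge by co-elution on gels against each protein alone. This starting point rests on little evidence, so I will then raise the salt gradually. Low salt also invites artifacts, which calls for column-free confirmation by thermophoresis at matching ionic strength.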